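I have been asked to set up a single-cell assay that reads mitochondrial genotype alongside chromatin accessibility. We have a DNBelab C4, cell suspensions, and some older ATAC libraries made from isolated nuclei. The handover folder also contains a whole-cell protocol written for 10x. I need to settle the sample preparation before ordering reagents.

I need whole cells, since isolating nuclei discards most mitochondrial DNA. Copying the 10x formaldehyde step is tempting, but on C4 it could cut my mitochondrial share severalfold and weaken transcription start site enrichment. Crosslinks may hinder the polymerase inside droplets, though that is unproven.

I will therefore fix washed cells in 1 mL of cold absolute methanol, on ice for 10 minutes, then rinse with PBS, permeabilize in 0.1% NP-40, wash and tagment. Support for this choice is narrow, so I will check both measures on a split sample.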